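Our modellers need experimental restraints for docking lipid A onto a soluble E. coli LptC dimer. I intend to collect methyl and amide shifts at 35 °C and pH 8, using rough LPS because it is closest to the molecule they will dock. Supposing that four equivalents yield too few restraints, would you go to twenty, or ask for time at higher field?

Both options assume that the ligand you add is available, yet you've picked one that mixes badly with water. Once dispersal is limiting, extra material may add hardly any complex, and a better magnet can't reveal much about an empty site. Rough LPS can give no sign of binding to these proteins, even with detergent's help, so you might abandon a perfectly mappable surface.

The molecule in the tube needn't be the one in the model. Use smooth LPS from the outset, since its O-antigen improves dispersal while lipid A does the binding. In matched, detergent-free buffer, step up from 0.1 to about 0.8 mg/mL, provided that intensities stay near their LPS-free values. Other proteins can lose a domain's worth of peaks by 0.2–0.5 mg/mL, probably to micelles. Expect modest shifts that never level off, defining a region but no exact pose. If you can, add unlabelled protein to carbon-13-labelled smooth LPS too. A new upfield acyl methyl signal, with unchanged O-antigen signals, would justify leaving the O-antigen out of the docking.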